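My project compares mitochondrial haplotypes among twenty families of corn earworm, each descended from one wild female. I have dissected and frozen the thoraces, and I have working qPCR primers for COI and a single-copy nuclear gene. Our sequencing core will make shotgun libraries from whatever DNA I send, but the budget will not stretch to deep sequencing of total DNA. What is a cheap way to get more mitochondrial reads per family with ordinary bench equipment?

The standard recipe drops nuclei at 1,000 × g and treats the next pellet as mitochondria, but in moth thorax that first spin leaves much of the nuclear DNA behind in the liquid. A pellet then taken at 6,000 × g offers no enrichment. It might even be severalfold poorer than the starting tissue, although that is less certain. Jumping straight to top speed probably just collects the nuclear material with the mitochondria. That shortcut is untested, and you can check it with an extra aliquot.

Begin with spare insects, keeping every spin to 10 minutes at 4 °C.

1. Disrupt three sibling thoraces in a Dounce with 1 mL of ice-cold buffer (0.32 M sucrose, 1 mM EDTA, 10 mM Tris-HCl, pH 7.8). Save a portion as the input reference.
2. Pellet the debris at 1,000 × g and distribute the supernatant among four tubes.
3. Spin one each at 2,000, 4,000, 6,000 and 8,000 × g to pull out nuclear material. About 6,000 × g is a sensible expectation, but it may not transfer between species.
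4. **Carry the liquid above each pellet forward**, and spin it at 13,000 × g to recover the mitochondria.
5. Purify DNA from the input and from both pellets of each series, and run your two assays. Subtract the COI Ct from the nuclear Ct to get ΔCt. Fold enrichment is E = 2^(ΔCt of pellet − ΔCt of input).
6. Settle on the middle force whose final pellet has the best E while meeting the core's DNA requirement. Prepare every family with it, submitting only DNA from the 13,000 × g pellets.
7. If total DNA gives a mitochondrial read fraction p, anticipate about Ep/(1 − p + Ep). Ask for a shallow pilot before fixing the pool, since the gain in reads, plausibly some tens of times, may fall short of that estimate.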